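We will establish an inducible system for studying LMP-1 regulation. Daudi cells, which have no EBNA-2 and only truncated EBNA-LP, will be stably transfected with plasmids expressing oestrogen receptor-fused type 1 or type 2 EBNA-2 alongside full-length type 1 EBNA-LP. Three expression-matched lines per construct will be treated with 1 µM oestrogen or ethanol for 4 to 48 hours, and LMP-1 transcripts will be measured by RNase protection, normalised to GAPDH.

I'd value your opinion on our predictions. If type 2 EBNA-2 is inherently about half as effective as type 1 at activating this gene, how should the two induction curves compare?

Oestrogen releases the pre-existing EBNA-2 fusion from its inactive state, allowing it to activate the LMP-1 promoter in cooperation with EBNA-LP. Daudi's resident EBV genome retains LMP-1, and your constructs supply both missing activators. Because EBNA-LP is the same and expression is matched, differences should reflect EBNA-2 type.

Both sets of lines should therefore show LMP-1 transcripts rising within hours, while ethanol controls stay near baseline. The type 2 curve should climb less steeply and reach roughly half the type 1 signal at matched times, after GAPDH normalisation and baseline subtraction. The gap could narrow late if type 1 induction approaches a ceiling, so the rising phase gives the clearest comparison.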